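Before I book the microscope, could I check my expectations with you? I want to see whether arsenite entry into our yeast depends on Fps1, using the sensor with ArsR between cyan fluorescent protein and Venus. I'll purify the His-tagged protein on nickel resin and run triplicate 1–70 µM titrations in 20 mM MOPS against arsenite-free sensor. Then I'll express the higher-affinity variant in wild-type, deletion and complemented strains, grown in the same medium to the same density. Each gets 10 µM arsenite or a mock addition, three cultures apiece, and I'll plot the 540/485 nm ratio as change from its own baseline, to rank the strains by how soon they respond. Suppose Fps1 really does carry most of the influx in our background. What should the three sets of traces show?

Response time depends on how quickly cytosolic arsenite reaches the sensor's working range. Glutathione, salts, ATP and crowding may shift that range and the signal amplitude relative to MOPS. To overturn the ranking, however, these effects would have to differ greatly between closely matched strains. Deleting Fps1 can raise internal glycerol and alter the baseline, but each trace has its own baseline and mock control, and any remaining effect should be small beside losing most influx. The buffer calibration mainly limits claims about absolute concentration.

Saturation of the higher-affinity sensor could also make different internal concentrations give the same plateau. That would conceal the difference only if all strains saturated before the first reading, so recording should begin before addition and sample frequently.

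If Fps1 carries most influx, wild-type cells should respond earliest and most steeply, probably within minutes, in the direction seen in the titration. The deletion should show a later, shallower change, or little response during a short recording. Residual entry, including through hexose transporters, may eventually bring it to a similar plateau. Complementation should restore the early response, perhaps faster than wild type if Fps1 is overexpressed, while mock traces stay level. Ranking by onset or initial slope is appropriate.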